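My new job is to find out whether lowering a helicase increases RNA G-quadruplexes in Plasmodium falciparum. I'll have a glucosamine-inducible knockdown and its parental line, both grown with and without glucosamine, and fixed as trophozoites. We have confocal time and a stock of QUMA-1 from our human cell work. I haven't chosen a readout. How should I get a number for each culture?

The obvious worry is an effect of glucosamine itself, but the treated parental line covers that.

What bothers me more is letting a single borrowed reagent say what I'm measuring. Its exclusivity was shown against one cell's contents, and another cell may contain rivals that were never examined. I remember that the Ly6G antibody, used to remove mouse neutrophils, can also reduce eosinophils in allergic lungs, probably because many carry the marker there. Their effects then get attributed to neutrophils.

My eosinophil would be DNA. The analogy couldn't tell me that, but it is known for this parasite. If I summed each cell's fluorescence, I'd overestimate RNA, and a helicase that acted on DNA could look like an RNA helicase.

So I can't carry QUMA-1's RNA selectivity over from human cells. Much of the fixed-parasite signal appears nuclear and DNase-sensitive, only some is RNase-sensitive, and the evidence is too qualitative for a correction factor. For every culture I'll digest stage-matched, permeabilised slides for an hour at 37°C with DNase (about 0.12 U/µl) or RNases A and T1, beside a buffer control. Then I'll apply 1 µM QUMA-1, with DAPI to confirm digestion. My number will be the DNase-resistant, RNase-sensitive signal, reported as candidate RNA quadruplexes.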